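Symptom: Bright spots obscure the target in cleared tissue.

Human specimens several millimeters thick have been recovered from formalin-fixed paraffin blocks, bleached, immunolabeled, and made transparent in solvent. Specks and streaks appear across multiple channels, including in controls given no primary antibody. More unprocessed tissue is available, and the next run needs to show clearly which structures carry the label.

These images arise when lipofuscin and blood keep fluorescing despite peroxide. Copper reduces this, but applied after immunolabeling, as for sections, it also suppresses a cleared block's true signal.

Restart with unlabeled tissue. Bleach, wash, and soak for three hours away from light in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5. Add antibodies only after two 60-minute PBS washes and an overnight one. The benefit survives weeks of handling.

Results vary between labs, so confirm against identically imaged, copper-free pieces that no-primary background drops and specific staining persists.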